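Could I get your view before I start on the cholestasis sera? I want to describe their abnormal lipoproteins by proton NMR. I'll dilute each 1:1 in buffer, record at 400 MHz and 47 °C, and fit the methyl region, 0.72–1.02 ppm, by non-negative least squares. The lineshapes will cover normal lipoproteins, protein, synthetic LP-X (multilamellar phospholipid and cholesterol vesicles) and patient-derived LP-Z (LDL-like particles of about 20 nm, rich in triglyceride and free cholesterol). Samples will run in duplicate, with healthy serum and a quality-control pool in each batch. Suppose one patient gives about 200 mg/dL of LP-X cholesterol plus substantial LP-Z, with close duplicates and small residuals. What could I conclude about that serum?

Following the lipid from blood to tube, your dilution removes nothing, and there is no separation step in which either particle gets left behind. Freezing could disrupt LP-X vesicles, but you haven't proposed it, so just keep the sera unfrozen and run them promptly.

In the spectrum, both particles contribute to the same methyl region, so could the fit assign one's signal to the other? To invent 200 mg/dL of LP-X, their lineshapes would need to be nearly interchangeable, and close duplicates and small residuals would not alone exclude that. However, cholesterol-rich stacked bilayers and a 20 nm particle with a triglyceride-rich core put methyl groups in quite different environments, giving different positions and widths. You also include both shapes, so neither signal is forced into the other's component. Some trading with each other or with LDL is plausible, and would matter for a trace result, but is unlikely to create or erase one this large.

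Finally, amplitude becomes cholesterol through a synthetic standard. Native LP-X may differ in layering and composition, and hence in signal per unit cholesterol. That could shift the absolute figure somewhat without changing the identification.

You could reasonably conclude that this serum contains both substantial LP-X, at about 200 mg/dL cholesterol on your calibration, and substantial LP-Z, a combination consistent with cholestatic liver disease. Report them separately from normal LDL, and bear in mind that this patient's routine LDL cholesterol result may include cholesterol carried by these abnormal particles.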